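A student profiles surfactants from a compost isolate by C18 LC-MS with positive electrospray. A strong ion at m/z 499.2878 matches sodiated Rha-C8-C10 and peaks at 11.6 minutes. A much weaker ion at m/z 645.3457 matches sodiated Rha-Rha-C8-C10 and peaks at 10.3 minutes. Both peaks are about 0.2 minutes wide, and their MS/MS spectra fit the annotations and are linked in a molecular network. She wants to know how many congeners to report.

**1. Compare the elution profiles first. What do they show?**

Each ion has its own peak, and the apexes lie 1.3 minutes apart, far more than the peak width. The di-rhamnolipid comes first, as expected on C18. The two compounds were therefore distinct before they reached the mass spectrometer.

**2. Could the weak ion have been made from the abundant compound during ionization?**

That concern arises when a weak di-rhamnolipid signal shares the apex and shape of its mono-rhamnolipid. Electrospray can apparently attach a rhamnose as well as detach one, and neither accurate mass nor a network link would expose this. However, an ion made in the source appears only while its starting material is eluting. At 10.3 minutes, the mono-rhamnolipid is still on the column, so it cannot explain this signal.

**3. What should she report?**

She should count two congeners in the usual way, Rha-C8-C10 and Rha-Rha-C8-C10, with chains assigned from each one's MS/MS spectrum. Low intensity is no reason to reject the second. As usual, the identifications are putative without standards or NMR.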